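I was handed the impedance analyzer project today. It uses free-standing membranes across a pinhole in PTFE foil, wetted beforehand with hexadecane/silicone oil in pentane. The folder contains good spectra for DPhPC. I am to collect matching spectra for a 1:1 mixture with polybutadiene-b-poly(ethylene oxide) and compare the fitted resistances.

My fitted resistance will include every leakage path, so the wetting oil matters. DPhPC tolerates silicone oil, but this blend is said to leak with it and seal with plain hexadecane. Those good lipid spectra therefore cannot vouch for the recipe.

I will take fresh foil and a silicone-free cell, pretreat with 4% v/v hexadecane in pentane, and measure both compositions that way. Since the evidence is only qualitative, I will also run several of each with the old mixture. If only the blend's resistance drops, the pairing is at fault.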